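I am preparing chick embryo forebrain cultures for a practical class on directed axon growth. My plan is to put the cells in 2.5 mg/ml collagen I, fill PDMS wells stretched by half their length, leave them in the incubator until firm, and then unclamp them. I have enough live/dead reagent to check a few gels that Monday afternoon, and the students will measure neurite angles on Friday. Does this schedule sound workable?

Unclamp before incubating, when short fibrils first appear, about five minutes after loading at room temperature. Then allow 30 minutes at 37 °C and add medium. This timing aligns collagen and preserves survival even at your stretch. Unclamping firm gels can kill most neurons within three days, although the rounded cells look alive at two hours, so Friday's class could have little to measure. That evidence comes from hippocampal neurons, and chick forebrain cells may differ. Run a pilot, saving your stain for Thursday and including an unstretched gel for comparison.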